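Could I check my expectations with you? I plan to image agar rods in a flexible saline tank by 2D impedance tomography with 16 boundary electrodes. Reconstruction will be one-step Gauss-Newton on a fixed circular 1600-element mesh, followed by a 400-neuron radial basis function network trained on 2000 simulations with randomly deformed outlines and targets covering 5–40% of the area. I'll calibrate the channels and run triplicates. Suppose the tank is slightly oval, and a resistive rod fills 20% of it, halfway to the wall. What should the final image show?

I'll start with the geometry. A rod covering 20% of the area has a radius of about 0.45 tank radii, so if it is centred halfway out, its edge nearly reaches the wall. It spans roughly 320 mesh elements and sits comfortably within the training range. Sixteen electrodes give at most about 104 independent measurements, enough to locate and size something this large, especially near the sensitive boundary.

My main concern is that the solver assumes a circle. An oval of a few percent shifts electrodes by a few percent of the radius and changes voltages by roughly several percent, while the rod should change nearby readings by tens of percent. The intermediate Gauss-Newton image may therefore show edge artefacts and a smeared target. However, the network is trained on deformed outlines to remove exactly these errors. To misplace the rod substantially, the deformation would have to fall well outside that training, which is unlikely for a slight oval.

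I also wonder about the linear step, since the response to a strongly resistive rod saturates. That distorts amplitude more than position, and the network should largely compensate if its simulated contrasts resemble the agar's.

I expect the final image to show one compact, roughly round, low-conductivity region in the correct direction, centred about halfway to the wall and covering close to 20% of the area. The background should be fairly uniform, with most boundary artefacts suppressed. The outline will remain circular because the mesh is fixed, and the thin saline gap beside the rod may be unresolved.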